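An engineered T cell meeting a normal spleen cell can discharge its granules while making almost no TNFα. Cytokine production probably needs stronger stimulation, so a screen relying on it can clear a receptor that recognises healthy cells.

Sequencing small RNAs can likewise miss a virus in a pool of infected plants, possibly because the hosts are barely chopping up its RNA. In each case, detection requires a further event that real positives needn't supply.

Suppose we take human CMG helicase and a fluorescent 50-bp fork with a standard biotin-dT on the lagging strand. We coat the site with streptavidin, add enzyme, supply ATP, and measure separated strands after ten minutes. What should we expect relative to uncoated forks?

Our further event is loading. Like cytokine production or RNA chopping, it can fail while the property we care about is intact. With fly and yeast CMG, binding the obstacle first roughly halves unwinding, probably by crowding the loading site. I would suspect a drop with human CMG too, and we might wrongly announce a barrier.

Here, though, we can move the troublesome step. Load CMG on bare DNA with ATPγS, add the obstacle, and only then supply ATP with free biotin. Run the original order alongside: inhibition confined to that order would indicate a loading defect. Streptavidin also escapes from duplex biotin-dT, mimicking displacement, so choose traptavidin or a PEG4 spacer and test retention on the duplex without enzyme.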